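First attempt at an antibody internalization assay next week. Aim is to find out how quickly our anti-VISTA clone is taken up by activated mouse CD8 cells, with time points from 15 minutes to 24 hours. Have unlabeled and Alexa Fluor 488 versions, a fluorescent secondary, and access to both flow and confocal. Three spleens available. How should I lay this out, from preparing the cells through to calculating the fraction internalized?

I'd use a flow pulse-chase with the Alexa Fluor 488 antibody, quenching surface signal with anti-Alexa Fluor 488, which you should order now.

Keep the spleens as three replicates. Isolate CD8 cells and activate for 48 hours with coated anti-CD3 (2 µg/mL), soluble anti-CD28 (1 µg/mL) and IL-2. Maintain at least 3 × 10⁶ cells/mL throughout, feeding by partial medium exchange, because dilute cells can lose surface VISTA within hours and confound uptake. That cutoff is approximate, so confirm VISTA staining first.

Fc-block, label on ice for 30 minutes at saturation (try 5 to 10 µg/mL), and wash twice. Chase 600,000 cells in 200 µL per well of a 96-well plate at 37 °C for 0, 15 and 30 minutes and 1, 2, 4 and 24 hours (4.2 million cells per mouse before controls). Include isotype and ice-only controls, plus untreated wells stained at 4 and 24 hours to check that VISTA persists. Stop in cold buffer, add viability dye and split each sample, quenching half with about 25 µg/mL for 30 minutes on ice.

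Using background-subtracted medians, quenching efficiency E is 1 − Q/U at time zero, where Q is quenched and U is unquenched signal. Internal signal at each time is U − (U − Q)/E. Divide by time-zero U for the fraction internalized, and fit the early points for a half-time, since division, degradation and dissociation confound 24 hours.

Without quencher, pulse with unlabeled antibody and detect what remains with your secondary, remembering that surface loss also includes shedding and dissociation. Either way, confirm uptake by confocal at zero and two hours with a CD8 surface counterstain.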